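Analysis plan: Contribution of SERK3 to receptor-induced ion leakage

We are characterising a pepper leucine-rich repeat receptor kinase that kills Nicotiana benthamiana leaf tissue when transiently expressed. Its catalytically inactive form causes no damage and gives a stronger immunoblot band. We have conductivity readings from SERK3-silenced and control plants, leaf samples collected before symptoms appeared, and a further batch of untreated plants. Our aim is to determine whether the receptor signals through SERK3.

An autoactive receptor can become scarcer when its co-receptor is silenced, even though disabling its own kinase makes it more plentiful. Reduced leakage could therefore reflect either receptor loss or interrupted signalling. The evidence comes from SOBIR1 in this host, so we will establish the direction for our receptor.

**Abundance.** We will quantify receptor immunoprecipitated from equal total protein. If silencing lowers it, the conductivity comparison will be reported as confounded. If it holds steady or rises, this objection lapses.

**Primary comparison.** Unsilenced leaves will receive receptor plus GUS, wild-type BAK1 or the untagged dominant negatives D416N and C408Y, each separately. Inocula will be adjusted to equalise receptor abundance.

**Calculation.** For each receptor band, R will be Pro-Q Diamond intensity divided by Sypro Ruby intensity. We will report 100 × R(sample)/R(GUS), with inactive receptor indicating background.

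**Interpretation.** Lower leakage and lower R with the variants than with wild-type BAK1 will support a signalling requirement, without establishing direct phosphorylation. Any claim of destabilisation will await measurements of receptor transcripts and an unrelated membrane protein.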